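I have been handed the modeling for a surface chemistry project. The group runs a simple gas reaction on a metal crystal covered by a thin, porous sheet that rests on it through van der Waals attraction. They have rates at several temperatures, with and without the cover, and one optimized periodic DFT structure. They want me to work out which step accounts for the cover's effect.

A weakly held sheet need not stay where an optimization put it, and nothing I have locates it during reaction. Its lateral position could change a barrier by some 0.7 eV. If I relax everything, I let it slide for each intermediate, although the real sheet may be anchored elsewhere. If I pin it, I forbid sliding that might occur. Freezing it also prevents lifting and probably overstates repulsion.

So I need two limiting cases, both built from the optimized structure. In one I'll free every film coordinate and log the displacement. In the other I'll keep each film atom's starting x and y and let z relax. Adsorbates and upper metal layers will move throughout. I can't assume either case gives consistently higher barriers.

I'll run nudged elastic bands for both and for the uncovered metal, at the coverage where each step happens, keeping the energies separate. I also need reactant entry and product escape through every film layer, because endpoints hide those barriers. For adsorption and desorption, the highest point along the path will be my transition state.

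Next I'll convert free energy barriers using k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors, and solve one kinetic model per series. This tells me whether the disagreement matters. If entry controls the rate, a large shift in a later barrier may do nothing. I'll test each step by scaling its forward and reverse constants together, which preserves equilibrium. I'll also estimate trapped product coverage as formation rate per site divided by the escape constant, especially at higher pressures.

Finally, I'll compare rates and apparent activation energies with the group's measurements. Absolute rates may be far off, and the data may favor neither treatment. I'll stand behind whatever both models say and present everything else as a range.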